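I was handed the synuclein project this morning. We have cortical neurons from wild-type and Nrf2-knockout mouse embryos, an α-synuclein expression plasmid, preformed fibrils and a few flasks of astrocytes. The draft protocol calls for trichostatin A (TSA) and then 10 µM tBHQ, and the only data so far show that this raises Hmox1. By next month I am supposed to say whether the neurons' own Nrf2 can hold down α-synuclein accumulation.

The choice that will decide my answer is the activator. TSA makes sense because these neurons epigenetically repress Nrf2. But tBHQ can then switch on target genes and still leave α-synuclein unchanged, so the Hmox1 result doesn't reassure me. From around 10 µM it induces the stress gene Jun independently of Nrf2 and starts killing neurons. That stress might offset the benefit. The explanation is unproven and a small tBHQ effect remains possible, but I could easily end up dismissing a working pathway.

I'll therefore begin with an 8-hour titration of tBHQ at 1, 10 and 50 µM against CDDO-TFEA at 5, 50 and 250 nM. Repressed neurons won't report activation, so I need Srxn1 qPCR from the astrocytes. Separate astrocyte-free neurons will give me Jun, plus survival at 24–48 hours. I'll line up doses with equal Srxn1 induction and keep an effective one that causes neither Jun induction nor death. I expect 250 nM CDDO-TFEA to activate about as strongly as 50 µM tBHQ without the harm, but it is also an electrophile, so I must see that in our cells.

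Next comes 1 µM TSA for 8 hours, followed by my chosen activator for 24 hours. I'll check that TSA raises Nrf2 mRNA and that the pair induces Hmox1 and Nqo1. Against vehicle, neither drug alone should lower α-synuclein, and the pair should fail in knockouts.

Then I'll repeat this with fibril seeding, expecting to lose about half the aggregate staining. Phospho-Ser129 and Triton-insoluble protein should drop too, sparing soluble monomer and synaptic α-synuclein.

If burden is flat and Jun is up, I'll change activator before interpreting anything. My drug-free fallback is dCas9-VP64 and MS2-p65 with three MS2-tagged Nrf2 promoter guides for about four days, again with knockouts. My report will cover short-term burden in cortical cultures, leaving degradation rate, dopaminergic neurons and animals open.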